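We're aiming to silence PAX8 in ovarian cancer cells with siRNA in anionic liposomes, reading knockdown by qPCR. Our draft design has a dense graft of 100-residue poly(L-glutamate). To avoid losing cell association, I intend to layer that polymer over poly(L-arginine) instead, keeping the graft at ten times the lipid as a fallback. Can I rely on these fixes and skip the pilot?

Yes, layering raises association in ovarian cancer lines. In one, it gives roughly ten times the bare level, where dense grafting gives roughly a tenth. The gain varies between lines with SLC1A5 expression.

Silencing still needs a pilot, because siRNA must get inside. Layered particles tend to linger on the surface, while bare ones enter quickly. Your fallback is only a budgeting estimate, as extra lipid has not been shown to recover the loss.

First, put fluorescent bare, layered and grafted liposomes on your line at 1 µg/mL lipid for 4 hours. Wash and read, remove the backgrounds from untreated cells and cell-free particle wells, and normalize for brightness. In parallel, measure knockdown against a non-targeting siRNA in each carrier.

If layered particles associate well but silence poorly, try a saturating dose, which lets more enter. Pursue a weak graft only if it is essential, testing 3, 10 and 20 times the dose for proportional signal and healthy cells. Otherwise, commit to whichever of bare and layered silences PAX8 better.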